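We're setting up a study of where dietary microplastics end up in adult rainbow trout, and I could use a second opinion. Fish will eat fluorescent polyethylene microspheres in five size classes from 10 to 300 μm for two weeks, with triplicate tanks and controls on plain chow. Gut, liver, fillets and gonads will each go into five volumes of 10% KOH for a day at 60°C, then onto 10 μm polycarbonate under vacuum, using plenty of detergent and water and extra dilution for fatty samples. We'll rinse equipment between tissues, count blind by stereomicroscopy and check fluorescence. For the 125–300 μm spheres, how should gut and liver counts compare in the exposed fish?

An empty liver filter is informative only if large spheres would have survived processing. KOH digestion was developed largely for fish guts and shellfish, and it relies on the tissue dissolving, the polymer resisting alkali, and the digest passing through a filter.

Polyethylene meets the chemical requirement. Unlike polyesters, it has no hydrolysable backbone, and 60°C is well below its melting range of roughly 110 to 130°C. Destruction of 125–300 μm spheres is therefore implausible. Some dye fading is possible, but spheres this large remain recognisable under a stereomicroscope.

Fatty trout tissue fits the method less well, because it forms soaps and an oily layer that can trap buoyant polyethylene or clog filters. However, the whole digest is being filtered with detergent and extra dilution, and these spheres are over twelve times the pore diameter. Hiding a real liver burden would require almost complete loss, whereas modest losses on vessel walls are more realistic. A spiked liver sample would quantify recovery.

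Biology sets a much larger difference. Intact intestinal epithelium takes up particles mainly at sizes of a few micrometres or less, and 125–300 μm spheres are many cell widths across and far wider than capillaries.

Gut samples should therefore contain plenty of these spheres, with counts depending on the time since the last meal, while livers should contain none or virtually none. That contrast would reflect passage through the gut without translocation. An isolated liver sphere would more likely be carry-over from dissection than uptake.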